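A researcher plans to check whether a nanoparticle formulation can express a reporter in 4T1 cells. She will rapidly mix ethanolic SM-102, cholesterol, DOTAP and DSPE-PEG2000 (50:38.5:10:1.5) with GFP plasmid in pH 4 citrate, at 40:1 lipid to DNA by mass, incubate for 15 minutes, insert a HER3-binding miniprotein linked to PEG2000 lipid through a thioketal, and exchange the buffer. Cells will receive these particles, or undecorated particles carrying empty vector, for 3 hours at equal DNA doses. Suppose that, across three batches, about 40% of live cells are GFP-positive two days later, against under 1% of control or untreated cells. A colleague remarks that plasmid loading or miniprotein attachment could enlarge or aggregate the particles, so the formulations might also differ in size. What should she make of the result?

The control differs from the test particles in two ways, since it lacks both the GFP sequence and the miniprotein. The colleague is right that size could differ too. Both formulations contain plasmid at the same lipid ratio, so loading should affect them similarly, but inserting a protein-bearing PEG lipid could add some diameter or cause clustering. Larger particles can settle onto cells faster and be taken up differently.

For that to change her conclusion, however, size would have to produce green cells without GFP expression. It can alter how much DNA gets in, but an empty vector yields no GFP however well it is delivered. The lipids and miniprotein are not appreciably fluorescent, and aggregates are very unlikely to push 40% of live cells over a GFP threshold two days after a three-hour exposure. The control, at under 1%, also shows that exposure to these lipids and DNA adds little background. Size would matter if she were claiming that HER3 targeting improves uptake, but she is asking only whether this formulation expresses its cargo.

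She should accept the result as a clear yes. The decorated particles deliver functional plasmid to 4T1 cells and give reporter expression in about 40% of live cells, reproducibly across three batches. A size difference between the formulations would leave that conclusion intact.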